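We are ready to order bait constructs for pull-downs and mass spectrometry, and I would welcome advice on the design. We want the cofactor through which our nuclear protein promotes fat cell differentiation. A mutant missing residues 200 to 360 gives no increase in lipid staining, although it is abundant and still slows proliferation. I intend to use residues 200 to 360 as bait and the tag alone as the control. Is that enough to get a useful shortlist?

Hold the order, because your bait may omit the element you care about. A deletion this long can inactivate an adjacent segment while abundance and growth inhibition remain normal. You would then collect real binders of the wrong region.

1. Test tagged truncations from both ends of one isoform for differentiation, including pieces without residues 200 to 360. Keep the smallest that works.

2. In the full protein, delete successive windows of 10 to 25 residues across that interval and beyond both boundaries. Normalize staining within each experiment as (mutant − empty vector)/(wild type − empty vector). If only an outside window is needed and a fragment containing it works alone, your bait belongs there.

3. Swap required windows for scrambled or unrelated ones of the same size. Evaluate differentiation and proliferation individually. If differentiation survives, that window probably holds other parts at the right distance and is a poor choice of bait.

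4. If the swaps abolish differentiation and the window lies within your smallest active fragment, use that fragment as bait, with an inactive swapped version as the control.

Follow up hits with several mutations that break different contacts. Differentiation despite confirmed loss of binding counts against a hit.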